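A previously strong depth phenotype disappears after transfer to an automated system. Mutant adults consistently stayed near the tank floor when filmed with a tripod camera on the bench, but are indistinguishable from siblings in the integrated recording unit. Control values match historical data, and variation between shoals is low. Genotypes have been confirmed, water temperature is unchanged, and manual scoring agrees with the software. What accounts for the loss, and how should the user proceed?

Most likely, the enclosed unit has removed the trigger for the phenotype. On the bench, fish are exposed to the open room, and mutants that overreact to this can look normal when sheltered. Wild types may behave alike in both settings, so normal controls and low variation cannot validate the unit. Consider the following, in order:

1. The unit provides shelter. Run fresh shoals of both genotypes uncovered on the bench and in the closed unit, using the same tank and balancing order. A genotype difference that shrinks inside confirms that the setting matters. Opening the door or adding an overhead shadow or mechanical tap may restore it, but check these against the bench using mutants.
2. The lighting or background differs. These could contribute as well as shelter. If only the bench works, match its light level, light direction and floor colour inside the unit, since these affect depth preference.
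3. The timing or tank has changed. A longer automated delay can miss an early response, and shallower water compresses differences. Match both and plot depth minute by minute from release.

If the phenotype is now absent on the bench too, check age, generation and previous testing, and repeat with naive fish.

Keep testing each line both exposed and enclosed, with operator position and movement standardised, treating each shoal as one replicate. Score all three thirds of the depth, since enclosure can bring out surface-dwelling in other lines. If you add a stimulus, record about five minutes before and ten after it.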